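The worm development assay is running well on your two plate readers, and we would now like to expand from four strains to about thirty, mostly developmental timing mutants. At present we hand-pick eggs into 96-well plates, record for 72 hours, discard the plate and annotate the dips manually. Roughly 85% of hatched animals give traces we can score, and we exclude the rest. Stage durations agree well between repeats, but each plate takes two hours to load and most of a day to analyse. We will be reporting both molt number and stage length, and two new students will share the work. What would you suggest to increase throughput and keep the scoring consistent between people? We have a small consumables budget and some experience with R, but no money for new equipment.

I'd automate the scoring first, since it costs you the most time, and then speed up loading.

1. Write one R script that log-transforms, smooths and detrends traces, then calls hatching and molt entry and exit. Tune it on your annotated plates and validate on others. Don't force four molts. Flag incomplete dips and steep rises, and review only flagged traces plus a random tenth.
2. Agree written scoring rules. Have both students score the same 50 blinded traces, including awkward mutants, resolve disagreements, and keep double-scoring a sample.
3. Record exclusions by strain and reason. The missing 15% could contain your most interesting phenotypes. Before discarding plates, check animals with odd traces for arrest, bursting or adulthood, and extend runs for slow strains so late molts aren't missed. A rise replacing a dip can mark failed shedding of the pharyngeal cuticle, so counting only dips could miss a molt. Confirm this in each strain by DIC, looking for cuticle attached at the mouth in worms from those wells, since plate-grown animals may look normal. Report attempted and completed molts separately.
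4. Dispense medium with a multichannel and try bleached eggs diluted to one per small drop, checked before transfer. Blind dilution gives at best about 37% single-egg wells, so it only pays with spare capacity.
5. If your readers accept 384-well plates, validate those against your current four strains. Otherwise, run four mutants plus wild type per plate at about 18 wells each. Thirty strains in triplicate then need about 24 plates, or six weeks at two runs per reader weekly.

Spread each strain's repeats across both students and readers, and treat the run as your replicate.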